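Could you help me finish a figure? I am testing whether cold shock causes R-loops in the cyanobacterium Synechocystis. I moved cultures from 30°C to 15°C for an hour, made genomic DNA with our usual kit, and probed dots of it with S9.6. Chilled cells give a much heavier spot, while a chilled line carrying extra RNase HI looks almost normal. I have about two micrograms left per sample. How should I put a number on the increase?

Spend some of that DNA on a new blot before you measure anything. Your antibody also recognizes double-stranded RNA, which can come through a kit despite RNase A. The line with extra RNase HI cannot settle the matter, because relieving R-loops inside cells may also reduce the structured RNA they accumulate.

1. From every sample, warm controls included, set up three tubes containing 300 ng in RNase III buffer.
2. Leave tube A without enzyme. Give B and C about 2 units of RNase III each, and add RNase H to C.
3. Hold all three at 37°C for three hours, clean up with phenol/chloroform and ethanol, and dot equal portions side by side.
4. Plot B minus C for each sample as your approximate hybrid level.

C should be barely visible. If it persists, digest longer, and never credit the leftover to hybrids. I cannot say how much duplex RNA Synechocystis preparations carry, but A minus B will show you. Even if it is a lot, a real cold response may remain underneath.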